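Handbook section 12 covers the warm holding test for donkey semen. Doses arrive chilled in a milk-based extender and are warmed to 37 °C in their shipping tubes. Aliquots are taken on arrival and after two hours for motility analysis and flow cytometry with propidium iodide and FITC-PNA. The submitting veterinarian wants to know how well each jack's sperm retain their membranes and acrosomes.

1. Note the medium on the worksheet, because it determines the preparation. Capacitating media cause motile sperm to adhere to one another and be lost from the gate, which depresses measured viability and raises total acrosome reaction. Those samples call for fixable dye, fixation and dispersal. These doses remain in milk-based extender, which does not promote that clumping, so use routine live staining.
2. Mix gently and measure total motility. Sperm settle during holding, and rough pipetting can injure them.
3. Dilute an aliquot, add both stains, and incubate in the dark. Acquire promptly, since unfixed cells keep changing.
4. Apply the usual single-sperm gate, excluding extender particles so that they are not counted as unstained live cells.
5. Score cells that exclude propidium iodide as membrane-intact. Score PNA-positive cells as reacted or acrosome-damaged, because the lectin cannot enter a closed acrosome.
6. Report both time points with motility. A decline can be read at face value as deterioration during holding.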